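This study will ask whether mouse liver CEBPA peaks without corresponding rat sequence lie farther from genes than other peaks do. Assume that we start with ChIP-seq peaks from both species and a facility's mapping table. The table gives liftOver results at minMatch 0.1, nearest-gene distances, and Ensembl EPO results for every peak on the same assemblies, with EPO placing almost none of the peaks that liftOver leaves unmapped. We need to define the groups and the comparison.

Group definitions will follow the liftOver results. Treating liftOver failures as non-alignable is a problem when an independently built alignment can place a substantial share of them. Here the table already contains that second search, on matching assemblies, and it recovers almost nothing. Combining sources would leave the groups practically unchanged, so no further mapping is planned.

Peaks that fail liftOver will form the non-alignable group, reported as a fraction of all mouse peaks. Mapped peaks will be classed as conserved if their rat interval overlaps a rat CEBPA peak by at least one base, and as alignable but unbound otherwise.

The primary analysis will compare nearest-gene distances between non-alignable and alignable peaks, with all distances measured in the mouse genome. We will report each group's median and interquartile range, and plot the conserved and unbound subgroups separately.

The methods section will give the assemblies, the minMatch value and the existing EPO result. The distance comparison will proceed with the liftOver groups as supplied.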